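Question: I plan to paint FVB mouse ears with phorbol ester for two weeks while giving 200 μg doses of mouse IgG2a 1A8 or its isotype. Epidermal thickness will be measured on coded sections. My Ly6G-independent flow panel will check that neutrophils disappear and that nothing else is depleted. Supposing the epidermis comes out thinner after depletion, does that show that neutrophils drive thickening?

Best answer: People will warn that bound antibody hides neutrophils from staining, but your panel doesn't rely on Ly6G.

The weak spot is "nothing else is depleted", which is a one-sided test. A treatment can lower its target and raise something else, and either change may explain the outcome. If your mice gain monocytes, you could credit neutrophil loss with a difference that the newcomers made.

That gain is a real possibility. In this model, murinized 1A8 can remove essentially all neutrophils yet cause monocytosis in blood and skin. The cause is unknown, and an effect on thickness hasn't been demonstrated.

Count both populations per microliter throughout dosing and per ear at the end, against inflamed isotype controls. If monocytes rise, repeat with the less efficient rat 1A8 and its own control, confirming that neutrophils fall and monocytes don't move. Thinning under both regimens supports your claim. Thinning with only the murinized antibody could mean deeper depletion or monocytosis, and remains unresolved.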